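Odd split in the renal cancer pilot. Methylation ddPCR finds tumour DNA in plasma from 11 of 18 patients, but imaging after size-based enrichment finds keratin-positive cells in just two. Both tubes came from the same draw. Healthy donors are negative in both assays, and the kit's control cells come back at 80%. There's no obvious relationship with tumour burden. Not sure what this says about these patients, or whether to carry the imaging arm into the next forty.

My best bet is that the imaging assay is missing renal tumour cells. I wouldn't carry it into forty more patients unchanged, or call the sixteen negatives free of circulating cells.

- Clear cell tumours often express keratin weakly, and directly labelled antibodies, even pan-keratin cocktails, can miss most dim cells. If your kit uses these, try unlabelled primaries and a bright, subclass-specific secondary to amplify the signal. Use a CD45 antibody of another subclass, or leukocytes will light up too. Some cells may lack keratin altogether, so add CAIX and nuclear PAX8, keeping CD45 exclusion.
- Small or deformable cells may escape enrichment. Kit controls are usually large and keratin-bright, so 80% may flatter the assay. Losses here call for CD45 depletion instead.
- Some of the split is probably real. Plasma DNA comes largely from dying tumour cells and needn't track intact cells, while eighteen patients is too few to exclude a relationship with burden.

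First, check the existing images for large, nucleated cells negative for both keratin and CD45, and stain a few patients' tumour sections with your keratin antibody. Then spike about 100 dye-labelled renal cells, such as 786-O, into donor blood in triplicate. Few dye-positive cells means capture loss, whereas dye-positive, keratin-negative cells implicate the marker or stain. Amplification may not rescue renal cells, so compare both stains on matched spikes. Confirm your line expresses CAIX and PAX8 before using it to validate them.

Continue ddPCR in all forty, and try revised imaging in the first ten alongside healthy donors, banking spare slides. If spike recovery is good but patients remain mostly negative, drop imaging unless you need intact cells.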